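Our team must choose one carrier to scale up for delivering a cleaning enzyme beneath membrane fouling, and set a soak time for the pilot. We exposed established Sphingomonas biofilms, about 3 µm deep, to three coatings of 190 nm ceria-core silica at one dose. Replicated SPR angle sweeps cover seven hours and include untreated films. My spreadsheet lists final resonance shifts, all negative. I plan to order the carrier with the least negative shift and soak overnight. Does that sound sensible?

Both decisions depend on when particles reach the base, which your spreadsheet cannot show. A loosening biofilm can drive the angle downward for about eight hours regardless of penetration, so you might order a carrier that never gets in.

Return to the raw sweeps and fit each dip for its minimum reflectivity, R, keeping the original intensity scale. Particles close to the gold raise R through scattering or absorption, even as the angle drops. Compute R(t) minus R at injection, and remove the change seen in untreated films. Shortlist the carrier with the strongest, earliest lasting increase beyond run-to-run variation. The waveguide feature is no fallback, since it can fade away during exposure.

For a provisional soak time, see when that increase approaches a plateau. If it is still climbing at seven hours, run for 24–48 hours, also watching for the angle to pass baseline.

Before ordering, verify depth by confocal microscopy at your proposed time. This readout is only narrowly tested, and restructuring can mimic arrival. Check enzyme performance separately on fouled membranes.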